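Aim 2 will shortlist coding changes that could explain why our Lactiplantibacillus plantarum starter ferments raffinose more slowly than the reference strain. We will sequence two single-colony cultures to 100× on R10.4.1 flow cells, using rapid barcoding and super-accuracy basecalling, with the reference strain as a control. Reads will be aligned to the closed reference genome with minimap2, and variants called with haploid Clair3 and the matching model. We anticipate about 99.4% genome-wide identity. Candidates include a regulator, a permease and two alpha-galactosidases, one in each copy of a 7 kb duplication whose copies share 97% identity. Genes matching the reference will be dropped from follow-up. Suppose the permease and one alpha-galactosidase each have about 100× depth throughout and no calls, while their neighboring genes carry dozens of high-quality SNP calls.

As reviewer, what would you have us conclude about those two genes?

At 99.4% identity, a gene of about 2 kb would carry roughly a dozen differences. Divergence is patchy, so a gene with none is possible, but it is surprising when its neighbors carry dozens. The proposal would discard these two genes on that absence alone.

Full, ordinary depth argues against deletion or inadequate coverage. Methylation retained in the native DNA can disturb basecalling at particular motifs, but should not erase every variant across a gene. What matters next is whether the reads over each gene really came from it. For a single-copy permease they have no other likely source, so accurate reads at 100× with no calls are good evidence of a match. Patchy divergence can explain that, and I would let you drop it if its pileup is clean.

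The alpha-galactosidase has a 97% identical partner. Reads lying within the duplication are placed by the differences between copies, and your strain's many local variants may blur those differences. If reads cross in both directions, coverage can stay near 100× while a real allele is diluted by the other copy's base. Haploid Clair3 may then leave that site uncalled, even while calling nearby sites where the reads agree. Your reference control has no variants with which to expose this.

Please record that gene as having no calls but an unresolved sequence, and retain it. Inspect base counts across both copies for mixtures, then compare each copy with the reference using only reads anchored in unique flanking DNA.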